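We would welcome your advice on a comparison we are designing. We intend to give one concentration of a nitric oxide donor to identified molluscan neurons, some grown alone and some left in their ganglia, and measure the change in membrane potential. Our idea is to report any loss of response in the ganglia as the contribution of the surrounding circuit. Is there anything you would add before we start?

That calculation could credit synapses with an effect of the tissue's own nitric oxide production. In excised Helisoma buccal ganglia, synthase activity masks B19's depolarization to 100 µM NOC7, and inhibition restores roughly 3 mV. Other cells and donors may differ, so take this as your first test and include a vehicle group incubated equally long. Wherever the response disappears, pretreat ganglia for 1 to 2 hours with 1 mM L-NAME plus 100 µM 7-nitroindazole, then reapply your original concentration. Complete that retest before attributing anything to the circuit.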